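Anyone measuring a mouse's cheek tumor would assume that the calipers are gripping tumor. I read today that small ones lie within muscle, which gets measured too. An almost tumor-free cheek thus has a respectable volume, and fold-changes are compressed.

Plant physiologists likewise take the malate that acquires labelled carbon in a maize leaf to be the photosynthetic pool. That can overstate it, probably because other pools slowly pick up label. Both readings include more than their names admit.

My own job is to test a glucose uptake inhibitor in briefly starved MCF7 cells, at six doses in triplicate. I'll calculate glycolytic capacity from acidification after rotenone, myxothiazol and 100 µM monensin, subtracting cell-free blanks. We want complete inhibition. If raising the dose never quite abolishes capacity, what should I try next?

I too am giving an inclusive signal a narrow name, so extras will dominate as the real thing dwindles. Glycolysis is my shrinking tumor, and any other apparent acid is the muscle. I might reject a fully effective inhibitor.

With these drugs, sugar-free MCF7 cells retain an unexplained 15–18% of the glucose value despite the usual corrections. So before changing compounds, I'll run glutamine-only and pyruvate-only wells, identically starved, injected and timed. If my curve bottoms out at their level, the remainder is no evidence of continuing uptake. Subtracting that floor isn't validated, so I'll calculate inhibition both ways within each experiment and claim only what survives both.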